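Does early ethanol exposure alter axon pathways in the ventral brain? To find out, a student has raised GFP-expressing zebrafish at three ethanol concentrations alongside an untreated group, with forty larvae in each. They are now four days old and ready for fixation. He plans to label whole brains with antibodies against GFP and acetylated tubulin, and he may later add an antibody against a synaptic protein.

**1. What is the conventional preparation, and why is it a poor fit?**

He would normally fix in paraformaldehyde and cut away the eyes, jaw and gills that cover the ventral brain. For 160 larvae at about five minutes apiece, that means some thirteen hours of dissection.

**2. What should he do instead?**

He should change fixative so that each group can be digested as a batch. The anesthetized larvae go into 2% trichloroacetic acid (TCA) in PBST, meaning phosphate-buffered saline (PBS) plus 1% Triton X-100, overnight at 4°C. TCA forms no cross-links, which is probably why digestion works. He cannot assume the same result after paraformaldehyde.

Following several PBST washes, he rocks the larvae in 1 mg/mL collagenase in PBS for 10–20 minutes. At the first sign of breakup, and no later than 20 minutes, he washes repeatedly in PBST. Gentle swirling in a dish of PBST then sheds the eyes and bodies, leaving brains to collect.

Without methanol or proteinase K, he blocks for an hour in PBST with 5% normal goat serum and 2% bovine serum albumin. The brains spend one night at 4°C in both primaries at 1:1,000 and, after washing, another in secondaries at 1:500. He rinses them, mounts them in PBS in a well cut from stacked electrical tape, and nudges the coverslip to turn the ventral surface into view.

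**3. What should he verify before committing all four groups?**

Neither yield nor quality relative to dissection has been measured. He should digest spare larvae at room temperature for 10, 15 and 20 minutes, counting intact brains per starting larva. Tracts should look continuous by fluorescence, or handling damage might pass for an ethanol effect. Bright-field images will be too indistinct for this check. Because TCA preserves some antigens badly, the synaptic antibody needs testing against paraformaldehyde-fixed controls.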